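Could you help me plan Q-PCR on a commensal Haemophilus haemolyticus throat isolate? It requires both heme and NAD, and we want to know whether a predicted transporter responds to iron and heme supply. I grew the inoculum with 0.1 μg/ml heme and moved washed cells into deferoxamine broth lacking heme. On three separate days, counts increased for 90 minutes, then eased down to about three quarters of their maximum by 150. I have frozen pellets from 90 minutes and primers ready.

Sort out the inoculum before relying on those pellets. In the related H. influenzae, heme starvation can make RNA too inconsistent for Q-PCR while counts are at their maximum, even when only a mild decline follows. The likely reason is that stored heme runs low before cells stop forming colonies. Your isolate also needs external heme, so its decline raises the same doubt. This is an inference from another species, and the following plan tests it in yours.

1. Prepare independent inocula in brain heart infusion containing 10 μg/ml NAD, with heme at 0.1, 0.5, 2 and 5 μg/ml. Incubate them for two hours at 37°C. About 2 μg/ml suits sensitive H. influenzae, but it is only a first guess here.

2. Give the cells one wash in phosphate-buffered saline with 0.1% gelatin. Add roughly 2 × 10⁷ CFU/ml to broth with NAD and 150 μM deferoxamine, omitting heme. Set up replete partners alongside.

3. Count colonies at 30-minute intervals to at least 150 minutes. If a condition repeatedly declines, question its earlier samples as well.

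4. At every intended sampling time, compare total RNA recovery and target transcript levels between cultures. Do not skip this, because plate counts predict neither yield nor Ct scatter.

5. Return iron and heme to part of each starved culture. Known uptake genes should rise during starvation and fall afterwards. The H. influenzae markers are hitA, tbp1 and hxuC, with ompP2 as a steady control, but check which your isolate carries and substitute where necessary.

6. After confirming that gyrA is stable, subtract its Ct from each target Ct to obtain ΔCt. Starved minus replete ΔCt gives ΔΔCt, and fold change equals 2^(−ΔΔCt).

7. Select the least heme that delivers sustained counts, consistent RNA and clear control responses, and measure your transporter in cultures started that way.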